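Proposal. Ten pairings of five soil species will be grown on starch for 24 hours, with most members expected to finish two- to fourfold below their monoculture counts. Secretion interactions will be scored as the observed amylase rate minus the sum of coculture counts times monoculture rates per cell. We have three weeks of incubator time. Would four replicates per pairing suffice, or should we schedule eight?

Review. The score being replicated presumes that fewer producers make proportionately less. Where output is near its maximum, that presumption creates a consistent offset, and more repeats only make the offset more significant.

Since secreted amylase can saturate with population size, a species falling fourfold might retain most of its activity. Eight replicates could then give you great confidence in positive interactions that do not exist.

Reserve the first week for growing each of the five alone across final densities covering its solo and paired counts, at constant starting starch and harvest time. Fit activity curves, comparing saturating and proportional forms. Redefine the score as observed activity minus the curves summed at coculture densities, and tabulate the plain monoculture sum as a reference. Then choose the replicate number from that score's uncertainty, including fitting and counting errors.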